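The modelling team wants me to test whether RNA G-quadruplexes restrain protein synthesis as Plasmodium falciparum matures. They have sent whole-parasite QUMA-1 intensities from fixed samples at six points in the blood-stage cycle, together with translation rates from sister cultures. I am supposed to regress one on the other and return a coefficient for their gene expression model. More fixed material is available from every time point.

Much of the QUMA-1 signal in fixed falciparum appears to come from nuclear DNA, even though the dye favours RNA in human cells. DNA content also climbs as parasites mature. My regression could therefore produce a convincing coefficient that mostly describes genome replication. The evidence for the DNA contribution is slim and qualitative, so I cannot simply subtract a standard percentage.

The predictor has to be measured again. At every time point, I'll expose permeabilised samples to DNase (about 0.12 U/µl), RNases A and T1, both, or buffer for an hour at 37°C. Staining with 1 µM QUMA-1 and DAPI follows, with one slide left unstained. Once DAPI confirms digestion, I'll score nuclei and cytoplasm separately where possible. The ratio (buffer-only − digested)/(buffer-only − unstained) will tell me roughly what each enzyme removes at each stage.

Only the RNase-sensitive, DNase-resistant part belongs in the model. If I cannot resolve it, I won't supply a coefficient. Even a good fit would be correlational, and testing repression would require synonymous motif disruption with protein and transcript measurements.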